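Skimming, I would blame the tumour for faint marker fluorescence under a surgical microscope. Yet the fit may be responsible. Stray lamp light can tilt the background upward, and a model permitting only downward slopes probably takes the difference out of the marker.

My other reading concerns electron hopping within a molecule. Its rate is fitted using a line width copied from a molecule without hopping. That width is too broad, and the rate probably rises to compensate. Both estimates inherit an error from a setting nobody tested.

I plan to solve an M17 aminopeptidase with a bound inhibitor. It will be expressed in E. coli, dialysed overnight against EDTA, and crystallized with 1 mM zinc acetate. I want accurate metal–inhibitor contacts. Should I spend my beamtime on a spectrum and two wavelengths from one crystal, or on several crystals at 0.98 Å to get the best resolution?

The second option leaves the element untested, and whatever I refine will adjust to suit it. My copied width would be zinc. If the metal were lighter, occupancy would sink or the B-factor climb, and zinc restraints could shorten my contacts. I can free a slope, but freeing occupancy only conceals this mistake.

I'll take the first option. Host manganese can survive EDTA and zinc-only crystallization at both sites, although the evidence is thin, and a strong peak at 0.98 Å won't exclude it. Before final refinement, I'll check fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc), then compare anomalous maps across the zinc edge. The 1.305 Å peak divided by the 0.98 Å peak should be about 1.6 for manganese and 0.2 for zinc.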